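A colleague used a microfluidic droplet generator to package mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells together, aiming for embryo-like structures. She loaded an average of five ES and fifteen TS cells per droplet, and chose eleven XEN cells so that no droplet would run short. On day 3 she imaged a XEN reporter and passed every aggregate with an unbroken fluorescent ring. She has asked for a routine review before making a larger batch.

The usual approach is to supply plenty of the coating cell and check for a closed coat, but a ring around ES alone passes that test too. Her loading makes such rings likely. XEN outcompetes TS for attachment to ES, and eleven cells may occupy the whole ES surface during the first day. The cells then lose mobility, leaving TS excluded. With four or five XEN cells, the adhesion preferences are identical, but some ES surface stays free for TS.

Before scaling up, she should do three things:

1. Run averages of 3, 5, 8 and 11 XEN cells per droplet, with the other inputs unchanged.
2. Label all three lineages on days 1 and 3, accepting incomplete early coats.
3. Pass only aggregates with direct ES–TS contact and XEN around both on day 3, and choose the loading on that score.

Random encapsulation will give some failures at every setting. Evidence for the dose effect is limited and findings differ between labs, so she should confirm it on her own device.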